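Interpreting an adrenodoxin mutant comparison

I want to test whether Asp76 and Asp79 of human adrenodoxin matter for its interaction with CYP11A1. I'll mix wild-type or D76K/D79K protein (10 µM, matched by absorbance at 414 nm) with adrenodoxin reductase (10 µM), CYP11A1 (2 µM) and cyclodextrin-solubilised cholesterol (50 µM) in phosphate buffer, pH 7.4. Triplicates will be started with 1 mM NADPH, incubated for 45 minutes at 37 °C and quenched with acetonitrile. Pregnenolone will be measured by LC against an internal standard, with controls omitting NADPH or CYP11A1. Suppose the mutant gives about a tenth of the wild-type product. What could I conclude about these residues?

Adrenodoxin shuttles electrons from the reductase to CYP11A1, binding both through overlapping acidic surfaces that include Asp76 and Asp79. Could the loss therefore arise upstream? Equimolar reductase would cushion a modest defect, but reversing two charges at that interface could weaken binding by orders of magnitude. Matching absorbance at 414 nm only equalises iron–sulfur content, and your omission controls cannot separate the steps.

To locate the defect, follow adrenodoxin reduction at 414 nm under your conditions without CYP11A1, and measure CYP11A1 binding directly by spectral titration.

From this assay alone, you could conclude that the double substitution impairs pregnenolone synthesis, but not that a weakened CYP11A1 interaction is responsible.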